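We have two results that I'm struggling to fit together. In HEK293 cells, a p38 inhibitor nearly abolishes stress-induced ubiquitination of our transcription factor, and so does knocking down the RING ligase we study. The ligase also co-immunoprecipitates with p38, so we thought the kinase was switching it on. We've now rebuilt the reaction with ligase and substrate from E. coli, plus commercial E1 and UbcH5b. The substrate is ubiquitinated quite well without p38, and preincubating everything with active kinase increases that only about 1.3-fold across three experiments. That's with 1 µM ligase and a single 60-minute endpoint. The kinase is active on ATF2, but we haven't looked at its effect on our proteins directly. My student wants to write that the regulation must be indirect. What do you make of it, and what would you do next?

It's too early to call it indirect. With 1 µM ligase, promiscuous UbcH5b and a 60-minute endpoint, the reaction may be near completion, hiding a large difference in rate or affinity. Your cell data also fit p38 phosphorylating the transcription factor to improve its recruitment. Less likely, the ligase may come out of E. coli already phosphorylated enough to be active.

I'd do the following, in order.

1. Check whether p38 phosphorylates either protein, using radiolabeled ATP or Phos-tag gels. Aim for mostly modified protein, since low occupancy would also give a small effect. Check for existing phosphate on Phos-tag gels, with and without lambda phosphatase.

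2. Titrate the ligase at 10, 30, 100 and 300 nM with about 200 nM substrate, sampling at 0, 2, 5, 10 and 20 minutes. Compare initial rates from loss of unmodified substrate, which is easier to quantify than a smear.

3. Phosphorylate each protein separately, stop p38 with your inhibitor, and compare neither, ligase only, substrate only and both. Add inhibitor to every reaction. If either arrived phosphorylated, compare mock-treated, dephosphorylated and rephosphorylated protein, removing the phosphatase before adding p38. Activity that falls and then returns supports direct regulation.

4. If an effect emerges, map the sites and test alanine mutants in vitro and in cells.

If unphosphorylated and well-phosphorylated proteins still behave identically, try another E2, then look for a missing adaptor, a downstream kinase such as MK2, or altered localization. An MK2 inhibitor in cells is a quick first test.

For now, your student can write that ubiquitination depends on p38 activity in cells, and that the ligase as purified can modify the substrate without p38 in vitro.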